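Ingredients that are useful at one stage of a procedure can spoil the next. Thimerosal preserves vaccines, but when carried onto an antibody assay plate it depresses the signal, possibly by damaging the reagents. Since less signal there means more antigen, a preservative-free standard can exaggerate potency. Any sample's additives may likewise affect the test it enters.

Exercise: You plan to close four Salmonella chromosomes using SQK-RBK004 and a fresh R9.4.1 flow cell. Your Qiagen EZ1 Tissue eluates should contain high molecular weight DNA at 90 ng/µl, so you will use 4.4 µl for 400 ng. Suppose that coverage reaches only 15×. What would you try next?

Solution: The sample enters a sensitive reaction in its storage liquid, so adding more also raises the dose of any inhibitor. The buffer corresponds to the preserved vaccine fluid, and the transposase to the plate reagents. Here lost activity means lost reads, which could be mistaken for a DNA shortage. Matching a standard would not restore them.

Try less extract. Volumes of EZ1 eluate over 2 µl reportedly inhibit rapid barcoding, possibly owing to sodium azide. Repeat with 2 µl plus 5.5 µl of water. This gives 180 ng, above the roughly 125 ng that can close a chromosome, so omit cleanup. Include the original volume under another barcode. If carryover is responsible, the smaller input should yield more reads.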